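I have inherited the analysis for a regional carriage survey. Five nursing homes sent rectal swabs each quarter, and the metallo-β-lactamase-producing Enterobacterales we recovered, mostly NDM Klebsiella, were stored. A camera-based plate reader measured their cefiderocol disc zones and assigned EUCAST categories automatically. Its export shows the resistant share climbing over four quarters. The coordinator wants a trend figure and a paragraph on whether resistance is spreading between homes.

Before plotting anything, I need to know whether those isolates are resistant. The camera measures diameters precisely, but it is still reading diffusion through agar. Cefiderocol enters cells through iron transport, and agar composition, disc brand and minimum inhibitory concentrations (MICs) close to the cutoff probably all help to produce misleadingly small zones in this group. A new plate lot, or a clone with a borderline MIC, could mimic spreading resistance.

Reviewing only the readings flagged as within the area of technical uncertainty (ATU) would leave much of the error untouched. Well over half of those below it might also be susceptible.

So I will keep only susceptible calls outside the ATU, and revive every other isolate, from all four quarters, for microdilution. That needs cation-adjusted Mueller-Hinton broth depleted of iron, or a validated commercial panel checked against EUCAST's warnings. Wells get 5 × 10⁵ CFU/mL and 18 ± 2 hours in air at 35 ± 1°C. I read the lowest concentration leaving just faint haze or a button smaller than 1 mm, or follow the panel's instructions. After checking the current breakpoint, I call ≤2 mg/L susceptible and higher values resistant.

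Each quarter's susceptible fraction is then its clear disc passes plus its MIC-susceptible isolates, over everything tested that quarter. The caption will name both methods.

Support for all this is narrow, especially beyond Klebsiella, so I will measure the error here, adding large-zone isolates to the broth runs and comparing results above, inside and below the ATU. With my handling of ATU readings declared, I want at least 90% category agreement and no more than 3% of MIC-susceptible isolates called resistant. I will also report the fraction of MIC-resistant isolates that the reader missed, and refer some disagreements to a reference laboratory. The paragraph on spread waits for the MICs.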